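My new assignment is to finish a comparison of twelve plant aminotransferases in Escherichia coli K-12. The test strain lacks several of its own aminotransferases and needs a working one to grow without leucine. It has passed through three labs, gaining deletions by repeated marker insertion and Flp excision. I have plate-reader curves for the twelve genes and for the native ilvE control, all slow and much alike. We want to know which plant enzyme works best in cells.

Matching curves arise either when enzymes perform alike or when each supplies more than the cell can use. A much-engineered strain may have picked up a defect that slows it so much that even a poor enzyme keeps pace. The ilvE control would be held back too, so normalising to it tells me little.

The missing reference is the undeleted K-12 ancestor. I'll grow it beside the ilvE and empty-vector strains in the selection medium, fit ln(OD) against time during exponential growth, and divide the ilvE slope by the ancestor's slope.

Should the rescue reach only a small fraction of the ancestral rate, I'll make just the required deletions afresh with Cas9 in a healthy parent and remove the editing plasmids. Fixing one suspicious locus could leave other damage behind. Expression burden could also explain slow growth, so running identical plasmids in both hosts will test my diagnosis. Once the controls recover well, I'll remeasure all twelve genes and examine any remaining ties with extract assays.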